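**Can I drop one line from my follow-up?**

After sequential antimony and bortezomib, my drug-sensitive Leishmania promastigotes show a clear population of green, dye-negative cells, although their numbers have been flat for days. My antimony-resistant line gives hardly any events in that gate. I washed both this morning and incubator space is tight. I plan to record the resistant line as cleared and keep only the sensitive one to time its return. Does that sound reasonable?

**Best answer**

Keep both, because their recovery could run opposite to your plots. A handful of dividing cells can restore a culture, while plentiful arrested cells may stay green and dye-negative yet never divide, however long you wait.

Follow several independently treated, washed flasks per line, with antimony-only controls, and examine them weekly for motile, multiplying cells. At a deadline chosen now, compare the fractions that regrew, with binomial intervals. Passage the positives to confirm them, and hold the negatives for a few more weeks in case they are slow.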